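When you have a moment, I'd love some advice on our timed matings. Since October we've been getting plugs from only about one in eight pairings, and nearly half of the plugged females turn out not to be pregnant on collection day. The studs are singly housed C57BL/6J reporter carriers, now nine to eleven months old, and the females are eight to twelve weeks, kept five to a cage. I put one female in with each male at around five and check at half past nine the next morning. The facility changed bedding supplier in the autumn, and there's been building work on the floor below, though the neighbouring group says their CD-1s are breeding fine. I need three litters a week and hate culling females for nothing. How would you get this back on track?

I'd replace the studs and start selecting females in oestrus. Ageing B6 males are the likeliest cause, and group-housed females often stop cycling regularly. Building vibration may contribute, and robust CD-1s breeding well doesn't exclude it. Bedding comes last on my list.

1. Bring in carrier males aged three to five months. House them singly for a week or two, give each a practice mating, and record plugs and pregnancies. Retire any that fail with three or four receptive females. If you have no young carriers, breed them now. Meanwhile, young wild-type males with carrier females will work if parental origin doesn't matter.
2. Put soiled male bedding in the females' cages three days before pairing. Choose those with a swollen, pink, moist vaginal opening, since random pairing catches only a minority on the right night.
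3. Check plugs within an hour of lights-on, as some fall out by half past nine. Avoid cleaning stud cages in the few days before pairing.
4. Weigh females at plugging and again before collection. A gain of about 2 g by E8 to E10 strongly suggests pregnancy. Keep doubtful ones and palpate around E12, then reuse those that are empty after two weeks, once pseudopregnancy has passed. For earlier collections, ask whether ultrasound is available.
5. Ask for a rack away from the works, add nesting material, and have the facility check that the room stays dark overnight.

To separate the causes, run young and old males side by side with selected females for two or three weeks. If only the young ones succeed, it's age. If both improve, it was oestrus timing. If both struggle, move some cages to a quieter room, then try the old bedding.

Start with about ten selected pairings a week across eight to ten studs. At 40% plugging and 75% of those pregnant, that gives your three litters.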